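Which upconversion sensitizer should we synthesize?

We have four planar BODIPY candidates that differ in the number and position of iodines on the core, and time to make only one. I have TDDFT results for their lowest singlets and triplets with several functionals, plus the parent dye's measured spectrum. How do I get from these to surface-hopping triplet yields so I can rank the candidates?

The usual choice is whichever functional fits the spectrum, often B3LYP, but that leaves iodine's lone-pair nπ* states untested. These high charge-transfer states supply the strong spin–orbit coupling that low ππ* pairs lack. B3LYP can drop them over 1 eV, inflating mixing and possibly distorting your ranking.

For each candidate, extend ADC(2) and TDDFT until the nπ* and C–I σ* states appear. Match them by character, choose a functional that places them well (try M06-2X), and include them in the dynamics. Yield accuracy is poorly established, so recheck close rankings with another acceptable functional.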